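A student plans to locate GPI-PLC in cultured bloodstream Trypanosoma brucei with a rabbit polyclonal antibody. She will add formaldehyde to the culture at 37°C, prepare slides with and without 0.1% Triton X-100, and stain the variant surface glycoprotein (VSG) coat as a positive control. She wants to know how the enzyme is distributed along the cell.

**1. What should she expect to see?**

VSG will stain, but GPI-PLC will appear absent. Direct fixation at 37°C leaves some proteins beneath the coat, including this one, undetectable by antibodies. Triton does not bring the signal back.

**2. Would bright VSG staining validate that negative result?**

It would not. VSG stains after warm fixation, as does tubulin in permeabilized cells, so both controls can pass while the target is missed. A useful positive control is another shielded protein, such as ISG-70. A GPI-PLC null mutant establishes specificity.

**3. How should she prepare the cells?**

She should dilute them immediately with five volumes of ice-cold buffer and pellet at 11,000 g for 2 minutes at 4°C. After resuspending in ice-cold buffer, she should add an equal volume of cold 6% paraformaldehyde and hold at 0°C for 10 minutes. She can then wash twice, settle the cells on poly-lysine, block and stain without detergent. Because the handling may contribute along with the temperature, she should adopt the entire sequence.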